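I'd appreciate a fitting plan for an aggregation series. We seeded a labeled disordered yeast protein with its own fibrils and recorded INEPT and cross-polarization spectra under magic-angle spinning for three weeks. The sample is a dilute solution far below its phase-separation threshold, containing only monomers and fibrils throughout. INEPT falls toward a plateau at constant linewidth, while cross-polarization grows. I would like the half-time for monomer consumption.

An ordinary depletion fit is appropriate. INEPT can mislead in aging droplets, where the remaining condensed liquid may tumble faster and give more signal even as solid builds up. Your sample has no condensed liquid phase to change in that way, and its steady linewidths agree with that.

Integrate the same monomer peaks in every spectrum, choosing residues that enter the fibril core so that flexible fibril tails do not contribute. Normalize for scan count and instrument response.

If there is no lag, fit I(t) = P + A × exp(−kt), where P is the plateau and A is the amplitude lost. The time to complete half the decline is ln(2)/k. Inspect the residuals, and use a sigmoidal curve and its midpoint if they reveal a lag. Estimate uncertainty from independently seeded samples, and use cross-polarization growth as supporting evidence of assembly.

Even for droplets, laboratories differ on whether the late rise occurs. Overlaying your first and last monomer peaks at equal height is a quick check that their shapes really match.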